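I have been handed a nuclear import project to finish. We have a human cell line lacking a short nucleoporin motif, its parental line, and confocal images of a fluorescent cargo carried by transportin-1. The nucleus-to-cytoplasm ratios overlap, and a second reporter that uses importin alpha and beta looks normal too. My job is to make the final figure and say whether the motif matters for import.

What would I see if it did matter? Possibly these same images. Transportin makes repeated trips, and if the cell has plenty, much of it could stall while the remainder keeps the nucleus bright. Removing it altogether would only tell me that the cargo needs it.

So I need a partial knockdown that leaves parental import working. I will titrate that first, then confirm by immunoblot that both lines have similar amounts left. The tenfold reduction used for yeast Pex7 has a narrow basis, and I cannot assume it suits these cells.

Then I will compare both reporters between lines at full and reduced transportin. If only the transportin cargo falls behind in the depleted mutant, the motif is required when carrier is limiting. That alone would not separate poor entry from poor return.

I also want to stain transportin in untreated cells, since it could be piling up at pores or in nuclei already. For now, my legend will say that no defect was detected at native transportin levels and a role remains open.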